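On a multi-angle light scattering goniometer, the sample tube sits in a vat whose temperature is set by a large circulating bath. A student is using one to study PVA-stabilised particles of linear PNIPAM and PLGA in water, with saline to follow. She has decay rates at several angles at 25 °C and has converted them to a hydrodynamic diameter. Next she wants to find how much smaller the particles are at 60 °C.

The decay rates give a diffusion coefficient through Γ = Dq², and the diameter follows from d = kT/(3πηD), using the viscosity η at each temperature. Neither equation guarantees that d is an equilibrium property. For uncrosslinked PNIPAM it records how rapidly the sample crossed roughly 32–35 °C, and further time in hot water does not wipe that record.

A tube left in the vat crosses at the bath's pace. Slower crossing leaves bigger particles, so a sluggish bath, paused for angular scans, can suppress almost the entire decrease.

The bath must therefore get there first. Measure cold, keep the tube at 25 °C elsewhere, preheat the vat to 60 °C and insert the tube. Use a thermocouple in a matching tube to confirm about 10 °C/min or faster. Measure about 30 seconds after it reaches temperature, and calculate 100 × (1 − d₆₀/d₂₅). Reserve bath steps for a separate search for the transition.

Saline can sustain aggregation for hours, so take a prompt reading at one angle there. Attach the heating rate, medium and time since heating to every result.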